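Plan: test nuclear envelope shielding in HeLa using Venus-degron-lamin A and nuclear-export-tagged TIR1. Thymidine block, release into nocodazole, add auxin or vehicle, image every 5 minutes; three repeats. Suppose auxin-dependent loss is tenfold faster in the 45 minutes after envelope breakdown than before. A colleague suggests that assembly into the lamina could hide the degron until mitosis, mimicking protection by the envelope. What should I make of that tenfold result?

The colleague's alternative deserves consideration because lamina disassembly and envelope breakdown occur within minutes of each other, so imaging every five minutes cannot reliably separate them. To explain the whole effect, however, assembly would have to suppress degradation by about 90%, and export-tagged TIR1 would have to be present in the nucleus at a level sufficient for rapid degradation once the degron was uncovered.

Neither condition is likely. Lamin filaments assemble through their coiled-coil rods, whereas this degron lies between Venus and the flexible amino-terminal head, where it should remain largely exposed. The lamina is a thin meshwork accessible to soluble proteins, including the kinases that disassemble it. Some lamin A is also nucleoplasmic in interphase and would remain vulnerable to a nuclear ligase. Meanwhile, the export signal actively depletes TIR1 from that compartment. Assembly might modestly slow ubiquitination or extraction by the proteasome, affecting the exact ratio, but near-complete masking is a much less likely explanation than separation of ligase and substrate.

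A second concern is that lamin dispersal and cell rounding reduce local fluorescence without destroying any protein. These changes also occur in vehicle-treated cells, as do the effects of thymidine and nocodazole, so they cannot readily explain an auxin-dependent loss. Background-subtracted whole-cell intensity, aligned to breakdown in each cell, is the appropriate measurement.

The tenfold acceleration is best read as support for the envelope shielding the reporter from cytoplasmic TIR1 until mitosis. It should be reported as the rate change for this reporter and ligase pair, since residual nuclear TIR1 and degradation of newly made cytoplasmic reporter also influence the number. If direct confirmation is wanted, nuclear-targeted TIR1 should degrade the same reporter in interphase cells with an assembled lamina, which is the expected outcome.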